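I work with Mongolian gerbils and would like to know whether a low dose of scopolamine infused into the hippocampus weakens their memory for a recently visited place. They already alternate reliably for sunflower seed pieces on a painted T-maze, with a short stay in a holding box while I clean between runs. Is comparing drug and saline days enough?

It may miss the effect, because mildly impaired gerbils could recognize arms by brush marks or texture, however well you clean. Keep your ordinary sessions and add a version that makes every such cue useless. Block a symmetrical plus maze into a T and, between runs, swivel it 90° or 180° in an unpredictable sequence. Keep the release point and barrier at their original room positions, and bait the unvisited side of the room. Practice this for four or more sessions before infusing. The approach comes from rats, so check that undrugged gerbils master it.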